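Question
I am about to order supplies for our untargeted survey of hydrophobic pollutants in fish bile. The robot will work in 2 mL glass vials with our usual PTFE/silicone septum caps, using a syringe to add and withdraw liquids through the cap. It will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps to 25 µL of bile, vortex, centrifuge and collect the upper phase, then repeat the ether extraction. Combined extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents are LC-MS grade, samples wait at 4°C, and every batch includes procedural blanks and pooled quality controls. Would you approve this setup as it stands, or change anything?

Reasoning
I am treating these vials as though the solvent only ever meets glass and PTFE. That is true of a new cap, but the robot punctures it to add the standards, again for the methanol, and again for the ether. By the first vortex, the barrier has several holes in it, with silicone directly behind them.

What happens then? I know that ethers swell silicone and extract its loose siloxane oligomers. Vortexing would splash solvent into the punctures, the needle could carry fragments down, and the second extraction would repeat the exposure. Those oligomers would enter the upper phase, and the heavier ones would survive drying. They ionise well in positive electrospray and form long series of peaks across the hydrophobic part of a chromatogram. With only ten fragmentation slots per scan, they could displace the trace pollutants I want to identify, as well as suppress their signals.

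Against that, the holes are small and these caps are routine. But routine autosampler use usually means one late puncture with little agitation, which says little about this procedure. Solvent purity cannot help with something introduced inside the vial, and cold storage would only slow the leaching. My blanks would reveal the contamination, yet subtracting them cannot recover spectra that were never acquired. Pooled controls might even look reassuringly consistent. An exclusion list would free some slots while leaving the suppression untouched.

I also wonder about bile salts and phospholipids crowding the spectra. They will to some extent, but much of the conjugated bile salt should stay in the aqueous phase, and the labelled standards will indicate matrix effects. That gives me no reason to redesign the extraction.

I think appreciable leaching is likely, though its size is unmeasured, and avoiding it is cheap before ordering. I will switch to silicone-free closures, such as PTFE-only septa. Because those reseal poorly, I will first run a few solvent blanks through the whole robotic sequence, checking both liquid loss and background, and place the full order once they pass.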